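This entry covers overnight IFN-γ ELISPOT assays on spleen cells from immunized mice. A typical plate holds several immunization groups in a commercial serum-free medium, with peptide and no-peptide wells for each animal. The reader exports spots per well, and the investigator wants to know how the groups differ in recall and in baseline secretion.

Baseline spots reflect both the animal's history and the culture medium. Proprietary medium can stimulate just one immunization group, imitating in vivo activation beside otherwise clean wells.

1. Divide every animal's cells between that medium and base RPMI without serum, albumin or substitutes, so that only the medium differs.
2. Incubate with and without peptide for at most 24 hours, because longer protein-free culture may fail.
3. If RPMI removes background but preserves recall, adopt it for all groups, because the background was medium-dependent.

Evidence is limited, so check each new medium.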